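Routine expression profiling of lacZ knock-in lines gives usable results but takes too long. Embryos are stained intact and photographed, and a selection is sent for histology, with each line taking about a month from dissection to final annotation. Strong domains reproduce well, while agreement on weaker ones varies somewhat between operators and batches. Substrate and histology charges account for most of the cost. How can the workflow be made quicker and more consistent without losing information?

I'd replace most histology with clearing and imaging of the stained embryos, since sectioning is probably your main delay.

- Standardize staging, fixation time, pH, and staining temperature and duration, because weak domains are sensitive to all of them. Include wild types and a weakly expressing reference line in each batch.
- Photograph at fixed settings, postfix, clear through graded glycerol to 80%, and reimage. Halve embryos older than E13.5 before staining.
- Cut vibratome or frozen sections yourself wherever cell identity matters or deep signal is doubtful. Around E11.5, the liver's colour and position beneath the heart may hide stain even in embryos that look unambiguous, so section it, starting with heart-positive lines, or record "not detected in whole mount".
- Buy X-gal powder in bulk, use small volumes, and test 0.5 against 1 mg/ml.
- Have two people score weak domains blind against an anatomical checklist.

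Before switching, run both workflows on two or three known lines to confirm that the faintest domains survive.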